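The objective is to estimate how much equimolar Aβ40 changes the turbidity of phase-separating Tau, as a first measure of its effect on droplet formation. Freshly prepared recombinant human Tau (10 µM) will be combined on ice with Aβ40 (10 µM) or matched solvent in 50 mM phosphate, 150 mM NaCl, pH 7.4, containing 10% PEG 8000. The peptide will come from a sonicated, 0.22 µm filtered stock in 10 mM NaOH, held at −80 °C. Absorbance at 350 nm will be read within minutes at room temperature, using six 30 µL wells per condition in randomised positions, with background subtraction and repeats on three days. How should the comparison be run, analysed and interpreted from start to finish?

Consider what the peptide experiences. In cold NaOH it is charged and largely disaggregated, and on dilution it suddenly meets neutral pH, salt and PEG. It could then form its own scattering particles, but these would have to grow large within minutes to rival Tau droplets. Freshly diluted Aβ40 at 10 µM generally takes hours or longer to aggregate substantially, so even with crowding I expect little signal. An Aβ40-only well in PEG buffer makes the appropriate blank and confirms this.

Tau, meanwhile, experiences a small dose of alkali and a warming step. The alkali is minor: a 200 µM stock, for example, would add 0.5 mM NaOH to 50 mM phosphate, and the solvent control matches it. Warming matters more, because droplets form, fuse and settle over time, but 30 µL equilibrates within a few minutes. With matched timing, both conditions will be read as young droplet suspensions.

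Run it as planned. Thaw a single-use peptide aliquot, add peptide or solvent to buffered Tau, and add PEG last, mixing without bubbles. Use a clear 384-well plate that transmits at 350 nm, load in your randomised order, and read at a fixed interval, such as five minutes, checking that the base has not fogged. Subtract the PEG buffer plus solvent blank from Tau alone, and the Aβ40 blank from the mixture. Average the six wells per condition, calculate the difference and ratio for each day, and report their means and confidence intervals with the three days as replicates.

A ratio above one means Aβ40 increases turbidity, consistent with more or larger condensates, while a ratio below one suggests fewer or smaller ones. A ratio near one means no detectable effect at this composition and time. Turbidity does not separate droplet number, size and material state, so add a quick microscope check for round, fusing droplets before describing the change as liquid phase separation.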